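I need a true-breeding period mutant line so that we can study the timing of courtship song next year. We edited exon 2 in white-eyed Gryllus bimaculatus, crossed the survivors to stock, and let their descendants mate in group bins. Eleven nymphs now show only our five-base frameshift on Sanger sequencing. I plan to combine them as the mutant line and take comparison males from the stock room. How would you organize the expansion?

First establish that those eleven have two edited copies. White-eyed stocks can harbor a large period deletion spanning exon 2. A cricket with your frameshift opposite that deletion gives exactly the trace you describe, and group mating leaves you unable to show that both parents carried the edit.

1. Separate the nymphs before they mature. Run digital PCR for exon 2, placing the assay clear of the edit, against a single-copy autosomal reference. A ratio near 1 supports true homozygosity, whereas 0.5 indicates one missing copy.
2. Sequence and count copies in every parent of your comparison males too. This matters most for the song experiment, because normal-looking carriers can produce knockout-like sons and blur the contrast.
3. Revisit samples that never amplified. If exon 1 and an unlinked control work but exons 2 and 3 repeatedly fail, keep those animals separately as likely deletion references.
4. Expand each line from single pairs of two-copy animals. Confirm offspring genotype, dosage and activity rhythms before merging families.

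This allele is known from a single colony and may be absent from yours. Check the assay's precision with replicates before rejecting animals.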